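A hasty reader, seeing mutant mice stay on a rotating rod as long as controls, would call their coordination normal. Yet earlier sessions can hide a real deficit, possibly because practice allows the animals to compensate.

Zebrafish larvae kept for days in a kinase inhibitor invite a related error. Phosphorylation of the enzyme's target can recover, perhaps through feedback, so a late sample understates what the drug first did. In each case, experience of a challenge reduces its measured effect.

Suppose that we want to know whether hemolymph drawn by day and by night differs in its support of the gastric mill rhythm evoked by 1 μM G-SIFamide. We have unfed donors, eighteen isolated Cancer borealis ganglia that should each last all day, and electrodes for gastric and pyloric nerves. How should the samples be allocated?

Long-lived preparations tempt us to test samples in succession. A ganglion would then meet its second sample as the practised mouse meets the rod, and we might credit the weak response to time of day. With larvae, one can simply sample earlier. Here, each measurement needs a fresh ganglion.

The reason is that one application of peptide in hemolymph desensitizes the gastric mill response for hours, by an unknown mechanism. The pyloric rhythm still accelerates and cannot certify recovery. Assign nine ganglia at random to each collection time, and give each 15 minutes of hemolymph alone followed by 15 with peptide. Identify the rhythm by inferior cardiac neuron bursts lasting at least one second, and compare the groups using one rhythmic fraction per ganglion.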